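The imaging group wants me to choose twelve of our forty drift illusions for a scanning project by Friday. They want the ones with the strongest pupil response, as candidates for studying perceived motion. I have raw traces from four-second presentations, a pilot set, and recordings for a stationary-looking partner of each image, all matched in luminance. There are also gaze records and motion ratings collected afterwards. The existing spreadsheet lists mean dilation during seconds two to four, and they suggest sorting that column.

The shortlist will only be as good as the score behind it. Pupils can respond differently to matched images by 350-500 ms, and illusions can produce a constriction that begins reversing at around one second. That column could miss the response entirely, so I might reject the images with the deepest dips. Rescoring comes first.

1. I will subtract each trial's baseline and average from onset to the four-second offset, identically for illusions and partners. This is my primary score.

2. I will find where the pilot curves stop overlapping. I expect about 350 ms, but support for that figure is thin, and images brighter than the preceding screen may prolong the reflex. I could trim the shared portion, though keeping it costs little.

3. I will fit diameter = a + b × time over the early divergence, about 400-650 ms, and calculate illusion slope minus partner slope within each participant. A negative difference means a more downward course for the illusion, while a negative b itself shows constriction.

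4. I will prespecify additional means for 0-2 s and 2-4 s, since a long average weakens a brief dip. I will inspect full traces and absolute plateau diameters, because pupils near 8 mm can hardly widen further.

5. I will check that partners resemble their illusions in colour, shapes, contrast and spatial frequency. Otherwise, we might spend scanner time on a contrast effect.

6. For each image, I will compare observers who reported motion with those who did not, confirming similar gaze stability. This holds the picture constant, although small groups will make the result tentative.

Then I will rank images by their whole-presentation difference from their partners, keeping its direction visible and using slopes and early means to catch responses that cancel out. I will tell the group whether dropping the first second changes the chosen twelve. My shortlist will describe the responses as stimulus-specific unless the controls support a perceptual reading.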